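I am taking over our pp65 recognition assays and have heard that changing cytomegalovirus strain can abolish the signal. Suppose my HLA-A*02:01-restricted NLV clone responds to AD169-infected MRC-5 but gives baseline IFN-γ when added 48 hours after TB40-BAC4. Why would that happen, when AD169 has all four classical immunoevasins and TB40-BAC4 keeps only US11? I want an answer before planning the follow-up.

That pattern does occur with late addition to MRC-5, so counting evasion genes won't predict my signal. The likely explanation, still unproven, is that AD169 supplies so much pp65 that some is presented before evasion takes hold, while a smaller supply is vulnerable to US11. Alternatively, genes that AD169 lacks, such as UL135, might dampen the response. I therefore can't count on a virus without US11 to bring it back. Extra IFN-γ does not restore it.

I also shouldn't call TB40 invisible. Outcomes depend on the lab, and engineered pp65 T cells that are there from infection do recognize it, though dose and effectors differ along with timing.

What I need first is a working assay. I will test our stock at one dose, with the clone added immediately or two days later, and read neat supernatants after 24 and 48 hours together. Uninfected, peptide-loaded and AD169 targets go alongside. If only the positive controls respond, I will try more avid effectors next. I will report any loss without assigning a cause and continue only with conditions that detect TB40-BAC4.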